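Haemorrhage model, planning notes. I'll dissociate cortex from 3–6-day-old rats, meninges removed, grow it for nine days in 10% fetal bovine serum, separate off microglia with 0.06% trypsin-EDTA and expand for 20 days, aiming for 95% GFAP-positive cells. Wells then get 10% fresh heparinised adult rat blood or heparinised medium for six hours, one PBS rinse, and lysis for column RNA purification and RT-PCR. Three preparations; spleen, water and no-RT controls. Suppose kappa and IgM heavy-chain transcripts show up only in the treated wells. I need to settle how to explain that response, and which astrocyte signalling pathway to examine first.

The likeliest explanation is B cells left behind from the added blood, so there is no reason to choose an astrocyte pathway yet.

Could enough survive the rinse to matter? Each millilitre of 10% blood brings roughly 100,000 B cells, which have six hours to settle onto the monolayer. If only 1% remain, about a thousand cells rich in kappa and IgM transcripts enter the lysate, which is ample for RT-PCR. Only treated wells receive them, giving exactly this pattern. Carry-over from the original cortex is unlikely after a month and would affect both groups. The 95% GFAP figure describes the culture before blood is added, and the spleen, water and no-RT controls cannot identify which cells supplied the RNA.

I'll first run blood through astrocyte-free wells, test all lysates for Cd79a and Ptprc, and compare whole blood with cell-free plasma or blood held above a 0.4 µm insert. Pathway work becomes worthwhile only if the transcripts appear without B-cell markers and in situ hybridisation places them inside GFAP-positive cells.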